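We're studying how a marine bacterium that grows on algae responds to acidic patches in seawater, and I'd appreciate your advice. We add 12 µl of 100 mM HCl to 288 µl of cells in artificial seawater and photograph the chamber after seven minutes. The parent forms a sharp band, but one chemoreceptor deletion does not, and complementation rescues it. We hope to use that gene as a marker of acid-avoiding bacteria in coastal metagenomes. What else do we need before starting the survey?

Starting now could give you a map of a gene that is unnecessary for avoiding acidic patches. Your dose mixes to 4 mM (100 × 12 / 300), exceeding ordinary seawater's alkalinity of roughly 2 mM, so the whole chamber probably becomes strongly acidic. Titrate fresh and spent medium to check. The mutant might fail there yet steer normally, and complementation, salt controls or extra buffer cannot tell you.

Choose your marker from immediate responses at steady bulk pH. Release 25–100 mM HCl through a microinjection needle at about 0.4 picoliters per minute into 270 µl. Film at 30 frames per second for five seconds before insertion and up to 30 afterward. Tune delivery so that the parent clears while a motile, nonchemotactic strain remains evenly distributed. Compare swimmer counts, normalized to their pre-insertion mean, across at least three movies per strain.

Include multiple-receptor deletions. If escape disappears only when two genes are removed, your survey needs both. Evidence that bands misidentify receptors comes from one other species, so your candidate may hold up, and these movies will tell you.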